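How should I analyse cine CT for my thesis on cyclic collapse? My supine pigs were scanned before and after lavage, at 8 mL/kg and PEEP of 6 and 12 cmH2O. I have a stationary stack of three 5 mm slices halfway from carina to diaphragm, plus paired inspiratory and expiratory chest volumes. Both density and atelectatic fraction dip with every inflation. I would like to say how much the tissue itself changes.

The dips are likely to be underestimates. Your scanner stays still while the lung shifts a few millimetres towards the tail. Just above a pig's diaphragm, density increases towards the hila at something like 3 HU/mm, so inflation delivers denser lung into view and offsets roughly 5–15 HU of the drop. You can estimate your own offset this way.

1. Select frames in which all three slices were recorded at once during uninterrupted breathing. Extra recruitment makes breath holds unreliable for finding the gradient.
2. Apply one rule for cutting out large airways and vessels, or their movement in and out of the outline will distort your averages.
3. Regress the three inspiratory means on position to find g in HU/mm, with cranial as the positive direction. Everything hinges on this slope. Not every lab finds the same pattern, so check it both before and after lavage.
4. Run a deformable registration from the expiratory to the inspiratory volume and review the overlay. Extract d, the slice's average caudal travel, for each PEEP and condition. Also split it into ventral-to-dorsal thirds. Expect the most travel in the middle and dependent thirds at baseline, and in the middle third after lavage.
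5. Subtract g × d from the observed inspiration-minus-expiration change. As an illustration, −70 HU with a slope of 2.5 HU/mm and 4 mm of travel gives a tissue change of −80 HU.
6. In the chest volumes, measure the change once following the tissue and once holding the plane still. The tracked fall should be larger by about g × d. Include this check in your thesis, as the formula has not been directly validated.

The formula corrects mean density only. Present the atelectasis dip as a fixed-plane result that is probably conservative, and be wary of interpreting any small inspiratory rise in regional density, which movement alone could produce.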